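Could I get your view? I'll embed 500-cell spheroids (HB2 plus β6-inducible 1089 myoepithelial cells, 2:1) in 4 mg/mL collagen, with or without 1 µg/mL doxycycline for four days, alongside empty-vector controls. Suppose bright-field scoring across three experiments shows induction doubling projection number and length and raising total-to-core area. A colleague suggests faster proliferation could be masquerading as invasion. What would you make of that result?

I'd read that as β6 induction promoting invasive outgrowth, provided doxycycline leaves the empty-vector spheroids unchanged.

Could division alone produce it? Four days allows perhaps two to four doublings, so a growth difference is possible, and if you had only measured total area I'd take the objection seriously. But what would the extra cells do? Mostly they'd enlarge the spheroid. Even twice as many cells would add only about 26% to the radius of a compact sphere, and roughly 60% to its projected area. That growth would also enlarge the core, which is the denominator of your ratio, so general expansion would tend to leave the ratio flat or lower it.

Then there are the projections. A bigger surface might carry somewhat more of them, and division can supply cells to a strand that is already advancing. But to get twice as many, each twice as long, cells must push out into 4 mg/mL collagen, a fairly dense matrix that they generally have to pull on and remodel. For proliferation to be the whole story, I'd expect much larger spheroids of broadly similar shape, whereas you would be seeing a shift towards outgrowth relative to the core.

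So I'd report that inducing β6 in the myoepithelial cells increases invasion of the co-culture spheroids, showing projection number, length and area ratio beside the empty-vector results, with the three experiments as your replicates.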